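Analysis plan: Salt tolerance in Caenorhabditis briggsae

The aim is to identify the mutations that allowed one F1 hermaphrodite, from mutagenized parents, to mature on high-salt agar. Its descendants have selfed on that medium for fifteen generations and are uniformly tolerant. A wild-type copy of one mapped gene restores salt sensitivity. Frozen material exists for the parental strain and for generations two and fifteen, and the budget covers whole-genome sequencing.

We will sequence generation two against the parent and keep heterozygous calls alongside homozygous ones, without requiring allele fractions near 0.5. Generation fifteen will serve only for comparison, and absence there will disqualify nothing.

The founder may have needed single copies of two recessive loss-of-function mutations. Continued selection could then fix the one that suffices when homozygous while a partner in an essential gene drops out, leaving a uniform line that one gene rescues. Because evidence for such loss is limited, we will compare rebuilt single and double heterozygotes at the original salt concentration.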